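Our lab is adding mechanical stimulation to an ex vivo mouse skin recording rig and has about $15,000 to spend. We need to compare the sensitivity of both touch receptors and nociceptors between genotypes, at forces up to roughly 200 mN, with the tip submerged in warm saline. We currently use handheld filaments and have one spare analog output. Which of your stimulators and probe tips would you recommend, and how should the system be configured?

I don't sell equipment, but my first choice would be Aurora Scientific's 300C-I dual-mode indenter, which controls and measures force and displacement over your range. Get a complete quote, since $15,000 may be tight, and request a demonstration of noise at 1 mN in saline.

- Use a flat, smooth-edged stainless steel tip about 0.8 to 1 mm across for both receptor classes. Buy identical spares, since geometry changes thresholds.
- Mount the motor on a rigid manipulator, shielded from vapor, with only the probe submerged.
- Send your analog output to the force command, confirming that the length setting can be handled manually. Record force and displacement on two inputs alongside the spikes.
- Take threshold as the force at the first spike during a continuous ramp, since genotype differences can hide between filament sizes. Pilot 0 to 100 mN over 10 seconds, adjust range and speed for each class, then keep them identical across genotypes.
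- For suprathreshold firing, start with 2, 5, 10, 20, 50, 100, 150 and 200 mN, using fixed ramp times, 5 second holds and 60 second rests. Add varied ramp speeds for rapidly adapting fibers, which may ignore slow ramps.
- Zero at working depth and 32°C, because buoyancy, surface tension and temperature shift the baseline.

Keep your filaments, as the most sensitive touch receptors respond below 1 mN, where force control struggles. Don't pool filament and ramp thresholds.

If the quote is too high, try a refurbished unit or a linear actuator with a load cell, accepting some force relaxation during holds. A piezo with a force sensor is better if vibration and fine touch become the priority.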